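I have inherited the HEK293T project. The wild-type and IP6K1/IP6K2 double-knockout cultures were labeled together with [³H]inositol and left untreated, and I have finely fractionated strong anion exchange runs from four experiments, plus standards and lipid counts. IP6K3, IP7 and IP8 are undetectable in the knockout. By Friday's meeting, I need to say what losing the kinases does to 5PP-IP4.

I need two windows, because the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak may climb in the knockout and disguise a drop next door. For the 5PP-IP4 window alone, I will normalize to lipids and divide knockout by wild type, giving R. Then 1 − R estimates the IP6K-dependent share, provided whatever co-elutes stays constant.

That share could be large even in untreated cultures, though the precedent is just one cell line, so my ratios must decide. Calling the leftover counts 5PP-IP4 would wrongly imply surviving synthesis. My slide will label them unidentified.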